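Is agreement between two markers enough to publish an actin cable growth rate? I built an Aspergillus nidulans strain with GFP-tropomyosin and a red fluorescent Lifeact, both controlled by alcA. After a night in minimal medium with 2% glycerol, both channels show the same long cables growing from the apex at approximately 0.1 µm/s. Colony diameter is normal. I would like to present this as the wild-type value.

Publishing that number would understate the normal rate by a factor of about six. Glycerol suits alcA-driven tropomyosin, but it yields enough Lifeact to stabilize cables. Your channels agree because they show the same stabilized structures, and colony diameter does not reveal the problem.

Put the markers in separate strains. Keep the tropomyosin strain on 2% glycerol. Culture the Lifeact strain overnight at 28°C in minimal medium with **2% threonine plus 0.01% glucose**, and leave it in that medium for microscopy. Although threonine is an inducer, that little glucose pushes expression below what glycerol gives.

The recipe rests on sparse evidence with Lifeact-GFP, so your red fusion needs its own calibration. Bracket 0.01% glucose, holding inoculum, volume and incubation time steady, and settle on the weakest signal you can follow. Film for 30–60 s at 100–200 ms intervals and calculate extension over time for in-focus cables. You are aiming for about 0.4–0.6 µm/s and lengths of 2–5 µm. Report both strains, as Lifeact may still run somewhat slow.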